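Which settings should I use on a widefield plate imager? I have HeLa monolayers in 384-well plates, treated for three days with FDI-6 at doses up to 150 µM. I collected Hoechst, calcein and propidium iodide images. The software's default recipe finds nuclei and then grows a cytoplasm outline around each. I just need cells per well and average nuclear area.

Make calcein bodies your primary objects, without nuclear seeding, and add propidium-positive cells. High-dose FDI-6 can leave roughly half the cells with no visible Hoechst nucleus, and a dead-cell dye may miss them, so the default recipe would silently skip them. Assign DNA pieces to each body afterward. Report total cells and the fractions with undetectable and fragmented nuclei, averaging nuclear area only where it is measurable. That rough size is unconfirmed for your monolayers, so check overlays by eye, and try another DNA dye after fixation before claiming DNA loss.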